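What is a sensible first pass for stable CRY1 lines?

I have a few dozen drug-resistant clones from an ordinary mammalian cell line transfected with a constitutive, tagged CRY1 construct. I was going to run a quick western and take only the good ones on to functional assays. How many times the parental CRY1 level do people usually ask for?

Set no minimum, even for a first pass. CRY1 suppresses production of both itself and the PER proteins that stabilize it, so a functioning clone can fall below parental protein levels despite a tenfold rise in mRNA. How often this happens is unknown, so test your clones by activity.

Take everything with a full-length tag band, including faint ones, into DBP qPCR with a nonglycolytic reference gene. Keep several independent clones in which DBP consistently drops by more than your control replicates vary, whether their total CRY1 is high or low.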